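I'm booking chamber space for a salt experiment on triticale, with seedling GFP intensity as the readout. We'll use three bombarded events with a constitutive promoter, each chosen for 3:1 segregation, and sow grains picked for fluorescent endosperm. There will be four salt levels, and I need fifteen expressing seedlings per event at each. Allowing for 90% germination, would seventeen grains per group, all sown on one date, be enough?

Your arithmetic allows for grains that don't sprout, but treats a signal in one tissue as a guaranteed signal in another. Tissues with a common set of inserts can differ in expression, perhaps because of silencing or dosage, though that is unproven. Counting endosperms as future expressing seedlings could leave you short of replicates, with dark plants that you might attribute to salt.

Bombarded wheat loses about a tenth of its expected expressers this way, and all of them in the odd event. Constitutive promoters and 3:1 endosperm ratios don't exclude a mismatch. I would suspect triticale as well, without assuming the same rate, and a flat 10% surplus wouldn't save a bad event anyway.

Put a pilot week ahead of the booking. For each event, and a couple of reserves, score about forty halved grains and germinate their embryo halves without salt, including those from dark grains. Among germinated grains with positive endosperm, find the fraction whose seedlings fluoresce. Then divide fifteen by 0.9 times that fraction. Perfect agreement gives seventeen grains per group, while 80% gives twenty-one. Those numbers only meet your target on average, so add a few more. Replace any event with little seedling expression, and book the space from each event's own figure.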